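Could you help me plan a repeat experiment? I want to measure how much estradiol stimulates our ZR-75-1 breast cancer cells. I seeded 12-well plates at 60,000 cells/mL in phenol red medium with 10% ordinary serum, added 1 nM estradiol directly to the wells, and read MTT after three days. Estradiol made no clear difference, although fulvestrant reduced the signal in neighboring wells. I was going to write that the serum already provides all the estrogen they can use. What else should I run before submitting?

That sentence would claim saturation, which your results do not establish, even with inhibition by fulvestrant. Your medium holds only around 7 pM estradiol, and its phenol red matters little. More probably, secreted factors built up in the crowded wells, supporting growth and dulling the hormone response. The old medium has to come out, and neither repeated dosing, a higher dose nor a larger volume achieves that.

1. Seed at 10,000 cells/mL, with your present density alongside, and leave the cells to attach overnight. Assign wells at both densities to daily replacement or unchanged medium, with and without hormone.
2. Each day, make 1 nM estradiol by diluting 20 µL of 1 µM stock into 20 mL of fresh, warm medium. Give control medium the same amount of solvent.
3. In the replacement arm, draw off essentially all the seeding medium, a few wells at a time so that none dries. Immediately pipette 1 mL of treatment down the side. Dose the unchanged arm as before.
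4. Repeat the full exchange every 24 hours, including in that arm's vehicle wells. This is the essential step.
5. Look at the wells after each exchange. Slower control growth is expected, whereas bare patches suggest aspiration damage.
6. Read separate plates on days two and three. Compute (treated − blank)/(vehicle − blank) against the vehicle with the same density, schedule and day.
7. Adopt conditions that maintain the response below confluence, and verify it with cell counts.
8. To probe the cause, include one-fifth volume of filtered three-day conditioned medium at each exchange, and compare with fresh medium alone. A smaller response points to secreted inhibitors.

Support for this approach comes from one laboratory and two lines, so let your pilot establish the size of the gain. Assess fulvestrant separately, because sparse seeding and replacement weaken its inhibition. If you need true estrogen deprivation, use stripped serum.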